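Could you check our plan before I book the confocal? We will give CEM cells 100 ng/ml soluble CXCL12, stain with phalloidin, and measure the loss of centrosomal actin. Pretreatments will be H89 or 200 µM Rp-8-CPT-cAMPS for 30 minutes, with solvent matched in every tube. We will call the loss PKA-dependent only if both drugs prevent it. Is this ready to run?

Solvent effects needn't concern you, since every tube gets the same amount. Your decision rule, though, assumes that a competitive blocker holds equally well before and after stimulation. Whenever the stimulus increases the molecule being competed with, that hold can loosen.

Your Rp compound has to keep cAMP off PKA. Although CXCL12 signals through Gi, it quickly raises cAMP in CEM cells, at least partly by way of calcium. Expect the antagonist to miss the actin response at 100 ng/ml, probably because it is outcompeted. H89 acts at the ATP site, so you would get a split result and reject PKA prematurely.

Add a 25 ng/ml condition before you book, because the same pretreatment can inhibit actin loss at that fourfold lower dose. Make sure that vehicle-treated cells still lose actin clearly, and give each drug its own unstimulated sample. If the antagonist alters resting cells but spares the full-dose response, judge it at the lower dose before invoking H89's other targets, and report both doses.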